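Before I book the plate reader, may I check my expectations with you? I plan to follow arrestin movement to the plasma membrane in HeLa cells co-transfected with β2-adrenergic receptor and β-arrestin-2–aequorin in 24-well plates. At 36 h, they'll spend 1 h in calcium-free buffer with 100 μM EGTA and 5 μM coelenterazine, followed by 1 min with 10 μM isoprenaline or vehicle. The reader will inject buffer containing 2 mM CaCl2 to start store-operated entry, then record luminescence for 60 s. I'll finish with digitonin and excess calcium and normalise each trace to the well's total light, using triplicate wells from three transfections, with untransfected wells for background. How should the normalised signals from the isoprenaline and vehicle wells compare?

The isoprenaline wells should give a higher normalised peak than the vehicle wells. A minute at 10 μM is enough to bring β-arrestin-2 to the overexpressed receptors, and most of those complexes will still be at the surface. The hour in EGTA depletes the stores, so restored calcium enters and is most concentrated just beneath the membrane. Aequorin's output rises steeply with calcium, so even a modest recruited fraction adds appreciable light. With vehicle, the probe stays cytosolic and reports the smaller bulk rise.

Could you lose the difference if the reader is blind while injecting? The extra light would have to be over within roughly a second or two. Store-operated entry builds over several seconds and lasts for tens of seconds, and the local calcium excess persists while the channels conduct, so you would miss only the foot of the rise in both groups.

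Your digitonin step corrects for differences in cell number and expression, so the peaks can be compared directly. Go ahead and book the reader.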